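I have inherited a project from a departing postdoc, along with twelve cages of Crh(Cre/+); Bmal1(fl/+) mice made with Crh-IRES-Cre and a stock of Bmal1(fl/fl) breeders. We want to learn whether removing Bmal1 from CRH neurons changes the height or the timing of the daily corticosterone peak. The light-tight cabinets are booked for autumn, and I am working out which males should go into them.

Standard practice would be to cross once more to the floxed stock and call the Crh(Cre/+); Bmal1(fl/fl) pups knockouts. Those mice, however, keep BMAL1 in their paraventricular CRH neurons and have normal corticosterone rhythms. I would spend the autumn comparing controls with controls.

So those pups become my breeders. Intercrossing them gives one quarter Crh(Cre/Cre); Bmal1(fl/fl), my real knockouts. My PCR must detect wild-type Crh as well as the knock-in, because a Cre band cannot tell me the copy number. Intercrossing the inherited double heterozygotes will supply Crh(Cre/Cre); Bmal1(+/+) mice, which test whether the doubled insertion does anything by itself.

Support for this is slim and not every lab agrees, so I will first co-stain CRH and BMAL1 at both Cre doses.

After a week of habituation and a day of darkness, I will collect feces in four-hour bins for three dark days. Each mouse's daily amplitude is its mean at circadian times 10–18 divided by its mean at 22–6. A Rayleigh test will assess whether peak times cluster.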